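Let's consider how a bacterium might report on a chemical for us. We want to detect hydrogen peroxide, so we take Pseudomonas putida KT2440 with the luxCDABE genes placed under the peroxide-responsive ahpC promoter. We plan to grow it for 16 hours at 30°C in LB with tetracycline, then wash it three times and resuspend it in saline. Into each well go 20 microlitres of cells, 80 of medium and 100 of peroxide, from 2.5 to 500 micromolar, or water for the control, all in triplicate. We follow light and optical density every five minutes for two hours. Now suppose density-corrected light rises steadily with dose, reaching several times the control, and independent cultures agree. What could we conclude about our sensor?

Let's begin with what makes the light: luciferase, reduced flavin, aldehyde and oxygen. Peroxide could alter that supply without touching the promoter, for instance when catalase releases oxygen. But even 500 micromolar, halved in the well, yields only about 125 micromolar oxygen, roughly half of air saturation, and only once. With no promoter response, we would expect a brief blip or modest metabolic shift, and possibly dimming at high doses as reducing power is diverted. A steady, severalfold dose response is hard to get that way, while OxyR activation of ahpC predicts it directly.

Could dividing by density create the rise? Treated wells would need severalfold lower density with undiminished light. That is unlikely over two hours at these doses in a catalase-positive organism, and our raw curves would show it.

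So we can conclude that we have a working, reproducible, dose-responsive peroxide sensor under these conditions, most likely acting through ahpC induction. If the listed concentrations are those of the added solutions, our tested range is 1.25 to 250 micromolar in the well. A constitutive lux strain would confirm the mechanism, while selectivity against other oxidants and performance in real samples remain separate questions.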